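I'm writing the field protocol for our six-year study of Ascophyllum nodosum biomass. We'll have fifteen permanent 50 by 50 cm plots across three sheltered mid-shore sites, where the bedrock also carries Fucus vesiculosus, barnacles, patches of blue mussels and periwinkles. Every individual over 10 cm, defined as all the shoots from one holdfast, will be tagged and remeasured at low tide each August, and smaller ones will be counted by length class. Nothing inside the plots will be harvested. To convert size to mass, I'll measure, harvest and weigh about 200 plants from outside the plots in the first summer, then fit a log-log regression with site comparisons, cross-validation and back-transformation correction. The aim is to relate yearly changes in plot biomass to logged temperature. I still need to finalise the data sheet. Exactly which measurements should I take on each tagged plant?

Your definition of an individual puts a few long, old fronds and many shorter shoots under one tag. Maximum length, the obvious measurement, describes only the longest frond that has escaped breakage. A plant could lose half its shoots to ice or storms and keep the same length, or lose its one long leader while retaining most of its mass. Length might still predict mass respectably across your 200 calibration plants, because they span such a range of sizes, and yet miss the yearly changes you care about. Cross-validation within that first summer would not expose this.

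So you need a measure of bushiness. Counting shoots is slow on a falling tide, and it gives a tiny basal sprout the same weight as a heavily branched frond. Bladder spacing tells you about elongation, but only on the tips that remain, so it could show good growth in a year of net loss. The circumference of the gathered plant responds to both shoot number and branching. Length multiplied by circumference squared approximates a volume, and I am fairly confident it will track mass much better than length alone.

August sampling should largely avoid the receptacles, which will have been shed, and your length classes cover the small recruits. But will you be able to gather a clean bundle every August? The mussels on your bedrock can also settle among the shoots and tie them together with byssus threads. Left in place, they would add girth, and 10% extra becomes about 20% more apparent mass. Pulling them out could break the plants you are following. Since settlement varies between years, either error could pass for a temperature effect. The base is much easier to encircle without disturbing a tangled canopy, and its girth still reflects the number and thickness of shoots.

I would therefore record length from holdfast to longest tip, and circumference around all shoots at a fixed height just above the holdfast, say 2 cm. Measure the calibration plants identically before cleaning and weighing them, and fit log mass against the logs of both measurements. The fit may be looser, which I would accept for six comparable years. Keep tape height and tension constant, and give each tag a space for noting fouling or loss.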